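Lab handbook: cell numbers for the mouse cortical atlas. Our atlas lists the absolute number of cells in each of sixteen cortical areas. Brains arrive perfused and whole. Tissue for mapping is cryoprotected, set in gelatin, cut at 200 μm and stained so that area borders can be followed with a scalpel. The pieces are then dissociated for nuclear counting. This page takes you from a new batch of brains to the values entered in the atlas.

1. Reserve one hemisphere per mouse and count its cortex unsectioned. You need this reference because sliced, subdivided cortex can yield about 25-30% fewer nuclei, even without washes or visible loss.
2. Section the other hemisphere and pool pieces by area. Keep outer borders and white matter treatment identical between sides, because differences masquerade as loss.
3. Homogenize each area in a known volume, such as 500 μl containing DAPI. Sample straight from the homogenizer to avoid another transfer.
4. Compute F = intact total / summed area counts. Multiply each area by its own mouse's F before averaging, because recovery varies between preparations.
5. Record raw counts and factors so that others can retrace the adjustment. It assumes symmetric hemispheres and uniform proportional loss, and cannot repair selective loss.
6. Compare F across mice, and intact totals with independent counts using our borders. Corrected sums are no test, since they must match.
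7. If no intact side survives, use 1.4 and label the values as estimates with a borrowed factor. Allow at least 1.25-1.6, because supporting evidence is thin.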